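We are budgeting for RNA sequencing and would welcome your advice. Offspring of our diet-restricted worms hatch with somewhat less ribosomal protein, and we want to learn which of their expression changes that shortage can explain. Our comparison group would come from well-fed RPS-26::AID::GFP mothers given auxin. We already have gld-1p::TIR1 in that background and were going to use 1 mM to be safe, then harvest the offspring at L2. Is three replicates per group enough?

Rebuild the comparison strain with sun-1p::TIR1, and confirm that its hatchlings are depleted before you pay for libraries. Your present driver can leave hatchling RPS-26 untouched even at 1 mM. You could end up sequencing normal larvae and wrongly deciding that ribosome shortage explains none of the dietary response.

1. Make sun-1p::TIR1 and the tagged gene homozygous. This promoter works in the germline and early embryo. The ubiquitous eft-3p is less suitable because it also depletes the mother's soma.
2. Grow mothers without auxin to L4, then give them 250 µM IAA for 24 hours at 25°C. Use this strain for the untreated and diet-restricted groups too, since ribosomal tags slightly reduce body size.
3. Place 1.5- to 2-fold embryos in individual auxin-free chambers with abundant food, and image every 10 minutes. Plan on roughly 100 animals per condition over three runs, because the difference is small.
4. At hatching, divide background-subtracted fluorescence by body area and normalize to untreated controls. Aim for a 10-15% drop, adjusting around 250 µM to match your dietary group.
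5. Estimate volume V from straightened outlines, assuming rotational symmetry. Apply a three-point median filter and fit ln V against time by robust regression over about 2.5-6 hours after hatching. The slope should be lower in depleted larvae.
6. Harvest RNA from parallel, age-matched cohorts in the first hours of L1. By L2, protein and growth will have largely recovered.
7. Treat three independent batches as a minimum, checking fluorescence in each. Add offspring of auxin-treated mothers lacking TIR1, with their own untreated controls, to identify responses to auxin itself.

The driver evidence is limited, and the reason gld-1p fails is unknown, so include your old strain in the imaging pilot if you want a direct check. Interpret shared expression changes as consequences of hatching with less protein, since sun-1p cannot separate maternal loading from embryonic degradation.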